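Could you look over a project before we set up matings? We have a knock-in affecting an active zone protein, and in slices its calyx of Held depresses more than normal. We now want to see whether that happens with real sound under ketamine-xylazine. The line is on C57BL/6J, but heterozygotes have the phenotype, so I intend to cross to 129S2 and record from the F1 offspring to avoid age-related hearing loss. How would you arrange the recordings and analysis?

In a living mouse, the calyx is transmitting spontaneous spikes long before your speaker turns on. Each spike uses vesicles, so the baseline is probably already depressed, unlike that of a rested slice. Sound reveals only the additional depression. Your proposed hybrids fire at around 60 Hz in silence, at least twice the C57BL/6J rate, and weaken very little more. Both genotypes could look flat.

The most important change is therefore to skip the cross. Use pure C57BL/6J littermates at 30–60 days, when high-frequency thresholds can still be normal, and confirm their hearing with auditory brainstem responses.

Next, plan around cells that fire below 20 Hz in silence. Log the spontaneous rate of every neuron, and budget for two to three times as many recordings as the quiet cells you need.

Present 400 ms of broadband noise at 80 dB SPL, which should sustain about 150 Hz. For recovery, follow it with another burst at gaps of 40–1280 ms, keeping sweeps 4 s long. Quantify each extracellular EPSP by its maximum rate of rise, as the peak runs into the spike. Average over the closing 50 ms of the first burst and divide by the pre-sound mean.

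Display those ratios against spontaneous rate, then test knock-in against wild type separately on each side of 20 Hz. An average over all cells can shrink a real effect considerably. Make sure the genotypes have comparable spontaneous and driven rates too, because a quieter mutant would seem to depress more for that reason alone.

The strain advice comes from few animals and a single cross, so let your first wild types test it. Quiet cells should settle near 60% of baseline, and recovery should have a time constant of around 200 ms. If you change the age or anesthetic, pilot the new conditions first.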